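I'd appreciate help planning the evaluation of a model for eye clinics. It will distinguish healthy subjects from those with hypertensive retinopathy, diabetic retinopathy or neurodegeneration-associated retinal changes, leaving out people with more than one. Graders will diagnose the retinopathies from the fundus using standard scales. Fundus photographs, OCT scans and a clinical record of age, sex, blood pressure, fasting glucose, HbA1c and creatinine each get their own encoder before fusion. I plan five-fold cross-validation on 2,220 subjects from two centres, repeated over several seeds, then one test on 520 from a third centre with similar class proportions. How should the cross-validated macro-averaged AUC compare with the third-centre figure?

I would expect the third-centre AUC to be similar or a little lower, perhaps by a few hundredths as a rough guess. Cross-validation tests on familiar centres, whereas the third brings its own imaging and referral habits.

Could the model lean on blood pressure, glucose and HbA1c and gain little from the images? It could, but that would open a gap only if those measures related differently to diagnosis at the third centre. They are standardised, and your categories are the same throughout, so they should help both scores alike. What the images add is a separate question.

The expectation therefore holds: comparable figures, with cross-validation probably slightly higher.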